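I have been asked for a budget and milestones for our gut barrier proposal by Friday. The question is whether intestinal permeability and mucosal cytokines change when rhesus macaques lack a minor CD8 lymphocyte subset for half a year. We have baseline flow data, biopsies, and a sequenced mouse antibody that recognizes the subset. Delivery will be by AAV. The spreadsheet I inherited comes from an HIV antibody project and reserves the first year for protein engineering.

The largest budget decision is whether I need that engineering year. It presumably exists because HIV antibodies expressed from AAV often provoke anti-drug antibodies (ADA). They are also unusually far from germline, which goes with stronger ADA, so I cannot transfer their odds to our clone just because it came from a mouse. Framework grafting might buy us only a weaker binder. Substituting immunosuppression would compromise the cytokine measurements. I will fund an early test of the unmodified variable domains and hold engineering money in reserve.

The first milestone is the construct. Our mouse domains go onto rhesus constant regions, with IgG1-LS for longer half-life and a tag at the heavy chain's C terminus. I will order a cassette containing the CMV enhancer/chicken beta-actin promoter, a furin-P2A junction, and three miR-142 target sites in the 3′ UTR. Small transfections will identify the best pairing of native and codon-optimized chains, followed by a binding check.

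The second milestone is enrollment. I need money to screen spare animals, because anyone with AAV9 antibodies or a nonbinding target allotype is out.

The third is a drug-free pilot using AAV9 at 3 × 10^12 genome copies/kg in six intramuscular sites. A 6 kg animal therefore needs 1.8 × 10^13 copies, plus handling losses. I will cost serum antibody, ADA, blood counts of every target-bearing lineage, and gut biopsies, with tag staining to detect receptor masking.

The fourth is an interim decision at about three months. Stable antibody and absent targets mean we continue, even after a transient ADA rise. I release the reserve if mounting ADA coincides with antibody loss and cell recovery.

I must tell reviewers that the precedent is limited to one antibody and might partly reflect SIV infection. The final milestone before the main cohort is therefore six months of depletion in our own uninfected pilot.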